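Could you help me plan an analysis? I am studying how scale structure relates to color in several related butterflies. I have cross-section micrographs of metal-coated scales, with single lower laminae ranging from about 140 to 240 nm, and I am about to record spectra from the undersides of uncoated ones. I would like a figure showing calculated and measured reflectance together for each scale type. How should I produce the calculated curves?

Plan for an empirical correction from the outset. Uncorrected curves will probably have the right shape, but your measured peaks and troughs are likely to lie 40–80 nm further red, equivalent to 20–25 nm of extra lamina.

First, compute reflectance for a film of index 1.56 in air. For thickness d, internal angle θ and integer m, peaks occur at 2nd·cosθ/(m + ½) and troughs at 2nd·cosθ/m. Average over your thickness readings and illumination cone.

Next, move the features redward. A 160 nm lamina has an ideal trough near 487 nm at NA 0.5, so anticipate about 525–565 nm.

Once your spectra arrive, replace that range with one offset, in either wavelength or thickness, fitted across your scale types. Keep some specimens aside to test it, since reports from other groups are mixed. Plot both curves and label the adjustment as empirical.

Please don't recut your scales merely because of a steady redward gap. Slight tilt contributes almost nothing, and subtracting the coating pushes the calculation further blue. Do investigate inconsistent gaps or disagreeing shapes.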